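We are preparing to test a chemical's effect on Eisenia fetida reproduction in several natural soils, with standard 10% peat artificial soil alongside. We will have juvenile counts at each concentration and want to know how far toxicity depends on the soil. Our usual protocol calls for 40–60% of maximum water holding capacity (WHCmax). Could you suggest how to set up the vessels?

Give every soil a suction of pF 1.6 (−40 hPa). Your usual range can leave water much less available in natural soils, which may need 65–80% of WHCmax to match artificial soil at about 55%.

Obtain retention curves with the soils packed as for testing. Calculate water per gram of dry soil as volumetric content at pF 1.6 × water density ÷ dry bulk density, and count dosing water toward it.

This yields valid controls, though it isn't established that worms reproduce better than at 60%. Adopt these targets, even above your protocol's ceiling.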